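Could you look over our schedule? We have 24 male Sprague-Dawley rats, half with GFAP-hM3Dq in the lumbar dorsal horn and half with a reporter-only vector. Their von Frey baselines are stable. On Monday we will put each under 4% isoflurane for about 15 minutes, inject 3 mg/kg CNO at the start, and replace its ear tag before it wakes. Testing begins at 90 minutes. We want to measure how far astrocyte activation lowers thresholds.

Most people would keep that schedule, reasoning that both groups get the same anesthetic and wake long before testing. However, touch and movement in the first minutes of activation appear to decide its direction. Nociceptive synapses strengthen with that input and weaken without it. On your schedule, I would predict near-baseline thresholds at 90 minutes and on later days.

1. Replace the tags several days earlier, and habituate the rats to restraint.
2. Inject CNO intraperitoneally into both groups while awake. This is the change that matters most.
3. Let them move at once, handle them identically, and film at least 15 minutes of activity.
4. Test at 1.5, 4.5, 24 and 48 hours, expecting a drop that resolves in about two days.
5. Calculate each rat's change from baseline, then subtract the mean reporter-only change from the mean hM3Dq change.

Behavioral evidence does not yet separate lost sensation from the anesthetic's own action. To check whether your original schedule loses the effect, run it alongside awake dosing, with both vectors in each condition.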